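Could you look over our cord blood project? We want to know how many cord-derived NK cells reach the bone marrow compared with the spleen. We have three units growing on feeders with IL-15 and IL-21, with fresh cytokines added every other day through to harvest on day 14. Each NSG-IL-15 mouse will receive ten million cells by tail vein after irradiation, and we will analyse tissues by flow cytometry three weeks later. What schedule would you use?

I would change the final feed. Cells taken directly from cytokines arrive activated and can cause weight loss within two days, sometimes severe enough to cost you one unit's recipients.

1. Grow surplus first-cycle cells. On day 12, wash them and reseed without any cytokines, including IL-15, treating all units equally.
2. Keep part of each culture unrested as a closely monitored comparison arm, because the effect of resting on marrow homing is unknown.
3. Irradiate on day 10. NSG-IL-15 mice generally tolerate 1.5 Gy, but confirm this locally.
4. On day 14, dose by a fresh viable count. Check that resting lowered CD69 and preserved CD16, NKp46, NKG2D and CD38.
5. Weigh before irradiation, at injection and daily, and count human CD45-positive, CD56-positive blood cells weekly.

Support for resting is limited, laboratories report mixed outcomes, and cord cells may behave differently. Pilot each unit against irradiation-only mice, checking weight and plasma human interferon-gamma. If rested cells still cause losses, try up to four days of rest while viability holds.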